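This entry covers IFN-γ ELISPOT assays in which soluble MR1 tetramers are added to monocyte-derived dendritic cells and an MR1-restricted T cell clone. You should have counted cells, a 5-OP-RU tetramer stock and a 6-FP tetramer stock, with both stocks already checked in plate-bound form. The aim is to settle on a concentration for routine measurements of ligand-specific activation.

1. Dilute both tetramers in parallel, from your highest intended dose to well below 0.1 pM. Include dendritic cells throughout, because with them concentrated 6-FP tetramer can activate a clone despite being silent when plate-bound.
2. Take background from both cell types without tetramer, since 6-FP wells may contain a response.
3. Graph 6-FP separately and inspect its top end. The upturn is documented for only one clone, so yours may differ.
4. Adopt a dose with clear, unsaturated 5-OP-RU activation and background-level 6-FP counts, so that you do not overstate specificity.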